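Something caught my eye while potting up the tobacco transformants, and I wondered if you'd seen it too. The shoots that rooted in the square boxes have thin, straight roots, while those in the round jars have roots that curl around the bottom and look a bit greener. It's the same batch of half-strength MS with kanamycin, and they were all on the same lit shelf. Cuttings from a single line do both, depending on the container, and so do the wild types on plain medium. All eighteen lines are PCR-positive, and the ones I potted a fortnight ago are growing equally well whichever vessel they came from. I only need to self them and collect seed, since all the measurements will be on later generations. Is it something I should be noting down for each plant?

No, there's no need to record it for each plant. It's a container effect, since cuttings of one line do both and your wild types do the same. Roots commonly circle when they meet a curved wall, and they turn greenish when light reaches them, so the jars probably just let a little more light in at the base. Your potted plants are growing equally well, and there's no reason to expect it to affect later generations. One line in your notebook saying that you used both vessels is plenty.

As you pot up the rest, rinse off the agar and gently loosen any coiled roots. After that, the job is getting clean seed:

1. Bag each flower head before the flowers open, removing any that already have, so that the lines can't cross. Grow some wild types alongside for matched control seed.
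2. Collect the capsules when they're brown and dry, keep each plant's seed separate, and store it cool and dry. Do note any plant that sets seed poorly.
3. Sow about 100 surface-sterilised seeds per line on 100 mg/L kanamycin, with a wild-type control, and score them at around three weeks. Roughly three green seedlings to one bleached suggests a single insertion locus, and those lines are the easiest to take to homozygosity.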